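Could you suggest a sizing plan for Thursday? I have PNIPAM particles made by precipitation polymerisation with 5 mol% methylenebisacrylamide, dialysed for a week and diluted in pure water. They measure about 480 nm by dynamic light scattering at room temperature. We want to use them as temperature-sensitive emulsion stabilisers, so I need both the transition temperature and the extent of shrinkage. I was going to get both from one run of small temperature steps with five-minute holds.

Your stepped run is suitable for both numbers.

Heating rate becomes a concern when particles contain uncrosslinked PNIPAM. Those chains can rearrange, and the hot size then depends on how quickly the sample passes through the transition. Such samples need a direct temperature jump, because slow steps can hide most of the shrinkage. Your methylenebisacrylamide, however, ties the chains into a covalent network. You have microgels, which generally settle to one equilibrium size at each temperature.

Here is the plan for Thursday.

1. Dilute until further dilution no longer changes the apparent diameter, then keep that concentration throughout. Cap the cuvette to limit evaporation.
2. Make sure the software uses the viscosity of water at each measurement temperature.
3. Equilibrate at 25 °C and take five readings about 10 seconds apart.
4. Go to 28 °C, then from 30 to 36 °C in 1 °C steps, and finish at 38, 40 and 60 °C. Hold for your five minutes at each point and take five readings. Extend any hold where the size is still drifting.
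5. Cool to 25 °C and check that the starting distribution returns.
6. Plot diameter against temperature and take the steepest part of the fall as the transition. Expect it in the low to middle thirties.
7. Calculate the percentage shrinkage as 100 × (1 − diameter at 60 °C/diameter at 25 °C), using the same distribution weighting for both values.

When you write it up, give the medium, concentration, weighting and temperature programme, along with the spread of the repeat readings. The hot plateau from this run is the collapsed size you need for your emulsion work, so there is no reason to book extra time for a series of heating rates.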